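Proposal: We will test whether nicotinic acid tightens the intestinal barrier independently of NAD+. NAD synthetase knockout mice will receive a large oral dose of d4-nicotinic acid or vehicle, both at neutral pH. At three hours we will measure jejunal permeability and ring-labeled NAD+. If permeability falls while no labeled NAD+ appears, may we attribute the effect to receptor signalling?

Review: Irritation by an acidic dose is the obvious objection, but both solutions are neutral.

My concern is that a process will be excluded because one of its optional signs is missing. An assay that depends on such a sign overlooks every case that occurs without it. Trout vaccines can look harmless in this way, because the usual scale grades abdominal adhesions and passes over fish that have only fluid or pigment.

Here the optional sign is the deuterated ring. You could find no label, dismiss NAD+, and credit a receptor with an effect that a larger NAD+ pool had produced.

In these knockouts, a large oral dose raises intestinal NAD+ without labeling it. The probable reason is that BST1 converts labeled nicotinic acid riboside to unlabeled nicotinamide riboside by substituting endogenous nicotinamide, so bypassing the synthetase. Please quantify unlabeled and total NAD+ per tissue mass in both arms, with confidence intervals on the differences, and use the labeling of both ribosides to assess the route. If total NAD+ rises, this design cannot show that the barrier effect is independent of it.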